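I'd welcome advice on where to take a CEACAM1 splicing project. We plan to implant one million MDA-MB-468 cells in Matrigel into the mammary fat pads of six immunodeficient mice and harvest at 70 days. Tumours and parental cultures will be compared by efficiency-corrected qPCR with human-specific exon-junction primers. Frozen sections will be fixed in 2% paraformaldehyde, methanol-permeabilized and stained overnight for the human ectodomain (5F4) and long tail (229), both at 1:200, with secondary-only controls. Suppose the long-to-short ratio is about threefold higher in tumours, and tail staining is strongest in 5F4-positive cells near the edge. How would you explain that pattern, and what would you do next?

I first ask what would produce these signals if the human cells hadn't changed. Mouse leukocytes and vessels at the margin carry long-tailed CEACAM1, which a tail antibody might recognise. But I would then expect tail staining in 5F4-negative cells and an unchanged ratio with human-specific primers. Host RNA would have to amplify well enough to supply twice the human long-isoform signal, which is unlikely. Mouse-only cDNA would readily confirm that.

Could the edge simply contain more CEACAM1, or healthier cells? Antibody 229 reports the amount of long tail, so a bright rim needn't have a higher isoform ratio. I'd compare 229 with 5F4 intensity in viable cells. That could refine the spatial interpretation, but it wouldn't undo the threefold RNA shift.

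My reading is that growth in the fat pad shifts the human cells towards the long isoform, most likely through greater exon 7 inclusion, with stromal signals at the margin a plausible cause. I'd next examine each isoform's abundance to see whether long rose or short fell, and run the qPCR on microdissected edge and core. Then I'd return sorted tumour cells to culture, where reversion would favour environmental regulation over selection of a subpopulation. To find the cue, I'd test Matrigel, fibroblast co-culture and human interferon gamma at matched cell density, using an exon 7 minigene to confirm a splicing effect. Finally, I'd force exon skipping with an antisense oligonucleotide and ask whether invasion changes.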